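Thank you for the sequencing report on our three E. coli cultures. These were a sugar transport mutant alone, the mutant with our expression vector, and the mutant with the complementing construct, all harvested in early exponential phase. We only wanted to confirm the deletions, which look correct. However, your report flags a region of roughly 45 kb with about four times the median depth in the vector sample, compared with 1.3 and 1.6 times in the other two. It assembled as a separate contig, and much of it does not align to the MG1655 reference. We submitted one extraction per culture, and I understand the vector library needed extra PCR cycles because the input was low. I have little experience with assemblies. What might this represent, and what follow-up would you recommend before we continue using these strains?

This is most likely a prophage, a bacterial virus carried in your strain's chromosome, that had begun replicating in some cells of the vector culture. The size is typical of lambda relatives such as phi80, which circulates in laboratory strains and is absent from MG1655. All three samples contain the region, so it probably came from the parent. Your deletion results should be unaffected, but your growth comparison could be misleading. In some strains, an empty vector can promote prophage lysis that an insert relieves, so even an irrelevant gene appears to complement.

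The extra PCR cycles could have distorted coverage, but that usually follows GC content and would rarely raise one continuous 45 kb block fourfold. An unrecognised plasmid is also possible. With one extraction each, we cannot say that the vector caused the difference, because prophages also activate spontaneously.

The quickest check needs no new samples. Run the contig through PHASTEST and BLAST, looking for integrase, capsid and tail genes. Plasmid replication genes without phage genes would favour a plasmid. Reads joining the contig to the chromosome would show where it is integrated, while reads joining its two ends would support an excised, circular form. Please also check the strain's history, since DE3 expression strains deliberately carry a prophage of about this size.

At the bench, grow three fresh colonies of each strain under your experimental conditions, including the usual antibiotic and inducer, and also on a sugar the mutant can use. Read OD about every six minutes and watch for an early stall or fall, which regrowth can hide. Compare the region with a chromosomal gene by qPCR, including the original extracts if any remain. A ratio near one in the original vector extract would indicate a library artefact. Also spot tenfold dilutions of filtered supernatants on an MG1655 lawn and compare counts between strains. Plaques would confirm infectious phage, although their absence would not exclude a prophage.

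If growth is normal and copy numbers and plaque counts are similar across strains, it is reasonable to continue and record the prophage in the genotype. Keep cultures that give plaques apart from other stocks. If only the vector strain stays high, retransform and retest. Should that persist, replace the empty vector with one carrying an inactive transporter or lacking the cloning site. Check that this control grows like the plasmid-free mutant, then reassess complementation against it. Removing any resistance cassettes left from the deletions may also help. If lysis continues, rebuild in a phage-free parent.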